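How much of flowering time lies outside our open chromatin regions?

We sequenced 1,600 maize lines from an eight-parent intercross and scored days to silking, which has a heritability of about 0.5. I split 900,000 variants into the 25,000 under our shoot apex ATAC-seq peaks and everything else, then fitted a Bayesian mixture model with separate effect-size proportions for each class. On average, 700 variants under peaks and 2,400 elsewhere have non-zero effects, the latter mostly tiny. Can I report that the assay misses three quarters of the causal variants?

Not yet, because you could get that split even if the peaks held every causal variant. Your lines inherit long founder segments, so each peak variant has many outside substitutes in linkage disequilibrium (LD). Small effects are hard to locate and can leak into the larger class. With thousands of causal variants, leakage can run from a few hundred effects to a few thousand, even when the total looks sensible.

The third step below matters most.

1. Run several independent chains and tabulate mean counts by class and mixture component. Agreement checks convergence, but all chains can leak alike.
2. Divide each non-zero count by its class size and take the ratio. Yours is (700/25,000)/(2,400/875,000), or about tenfold enrichment, which is probably conservative.
3. Simulate phenotypes on your own genotypes, matching heritability, sample size and class sizes. Put all causal variants under peaks first, then move, say, 10%, 25%, 50% and 75% outside. Refit replicates and report every scenario that reproduces your table. If the all-inside scenario does, your counts cannot establish that the assay missed anything, although they do not prove that it caught everything.
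4. Approximate each class's variance by weighting its small, medium and large counts by their component variances, usually 0.0001, 0.001 and 0.01 of genetic variance. Discount outside variance or counts only if your simulations leak substantially, since the signal may be real.
5. Sum inclusion probabilities over short windows, such as 50 kb, because linked variants share signal. Well-supported large outside effects in weak LD with the peaks are better evidence of missed loci.
6. Compare validation accuracy with a model without classes. Real enrichment does not guarantee better prediction.

Do not borrow a correction factor. The rough range above rests on idealised simulations, and why leakage varies so much is not understood.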